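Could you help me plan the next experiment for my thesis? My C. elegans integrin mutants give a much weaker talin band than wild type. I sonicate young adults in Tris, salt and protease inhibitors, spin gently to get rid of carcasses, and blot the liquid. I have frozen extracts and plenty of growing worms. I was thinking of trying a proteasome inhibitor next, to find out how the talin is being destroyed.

A weaker band arises either when worms contain less talin or when more leaves with the carcasses. Your buffer lacks detergent, so even gentle spinning can remove a large, genotype-dependent share.

Postpone the inhibitor. First boil about 100 adults per strain in 60 µl of SDS lysis and sample buffer, and blot a quarter uncleared. Then prepare fresh sonicates, resuspend each pellet to its supernatant's volume, and boil and blot equal volumes. Compare pellet/(pellet + supernatant) between strains. A larger share with undiminished total talin indicates redistribution. Pursue degradation only if the total falls.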